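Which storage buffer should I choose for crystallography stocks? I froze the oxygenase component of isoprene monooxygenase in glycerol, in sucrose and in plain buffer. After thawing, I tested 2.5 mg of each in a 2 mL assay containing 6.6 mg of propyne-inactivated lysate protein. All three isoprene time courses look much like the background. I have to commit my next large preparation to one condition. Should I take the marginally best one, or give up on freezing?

Repeat the comparison at about 0.66 mg of oxygenase per vial, with a dose series around it, before choosing anything. That is 0.1 mg per mg of lysate protein. You are near 0.4, and active enzyme can already appear dead at 0.25.

Your lysate contains only so much reductase, ferredoxin and coupling protein. Too much oxygenase can lower the overall rate, probably by tying up those partners, so all three stocks may have survived. The mechanism is unconfirmed and the best ratio is poorly mapped, which is why you need several doses.

Use a single lysate, check its protein concentration, and keep 6.6 mg in every 2 mL assay. Give it 15 minutes under 1% propyne with 5 mM each of NADH and DTT at pH 7, then flush the headspace. Add 0.165, 0.33, 0.66 or 1.32 mg of each stock, including unfrozen enzyme if you can.

In parallel, run buffer only, inactivated lysate only and mock-treated lysate. Also put 1.32 mg of each stock into mock-treated lysate. If that slows it down, the preparation is inhibitory. Match the storage additives across vials so that carryover cannot decide the ranking.

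Bring the vials to 30 °C with roughly 200 ppmv isoprene, start them with NADH, and take readings at 3 minute intervals for 15 minutes. For doses where activity climbs proportionally, subtract the inactivated lysate's rate and divide by the milligrams of oxygenase. Choose the buffer that reproducibly keeps this apparent specific activity highest. Compare values only within the same lysate, since partner supply affects them.

Should a stock remain silent, go lower still, or add one mole each of purified ferredoxin and coupling protein per mole of oxygenase. Keep relying on the lysate for reductase, because a replacement can pass electrons to ferredoxin and still fail to drive the reaction. Finally, confirm that the γ subunit is present and that there are two irons per αβγ unit before you blame the freezer.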